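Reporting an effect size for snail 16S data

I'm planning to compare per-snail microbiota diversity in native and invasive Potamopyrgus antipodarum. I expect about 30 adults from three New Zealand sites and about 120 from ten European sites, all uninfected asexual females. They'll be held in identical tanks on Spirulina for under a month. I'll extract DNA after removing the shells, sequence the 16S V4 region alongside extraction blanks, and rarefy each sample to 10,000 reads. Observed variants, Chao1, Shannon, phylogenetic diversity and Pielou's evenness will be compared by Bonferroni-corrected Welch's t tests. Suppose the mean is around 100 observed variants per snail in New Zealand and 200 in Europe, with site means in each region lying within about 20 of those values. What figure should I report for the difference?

My first question is whether ten sites against three could manufacture the gap. More sites would inflate a pooled regional count of variants, but I'm averaging counts from individual snails, each at 10,000 reads. Extra sites improve that mean's precision without raising it. Three New Zealand sites could be unrepresentative, but site means stay within about 20 of their regional values, against a gap of 100. Even the closest pairing, roughly 120 versus 180, leaves a clear difference.

Next I ask whether handling errors cancel. Tanks, diet, sex, infection status and read depth are matched. Contaminants could weigh more in lower-biomass snails, but supplying 100 extra variants per snail would require substantial contamination that the blanks should reveal. Nothing here suggests that.

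I would report about 100 more observed variants per snail in Europe, or roughly twice the New Zealand richness (200 versus 100, a 100% increase), at 10,000 reads. I'd calculate its confidence interval from site means or a model with site as a random effect, since snails from one site aren't independent. The figure describes observed richness in these populations after brief common housing, and the other diversity indices need their own effect sizes.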